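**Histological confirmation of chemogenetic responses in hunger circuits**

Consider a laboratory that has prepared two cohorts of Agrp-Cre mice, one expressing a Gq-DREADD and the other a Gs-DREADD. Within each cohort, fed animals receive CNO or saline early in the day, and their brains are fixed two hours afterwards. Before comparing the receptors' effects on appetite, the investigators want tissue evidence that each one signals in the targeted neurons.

The marker must match the pathway. In AgRP neurons, Gq induces c-fos without detectably raising phosphorylated CREB (pCREB). Gs can raise pCREB, and promote feeding for days, without detectably inducing c-fos. Staining both cohorts for c-fos alone could thus wrongly condemn the Gs receptor.

For Gs, measure the percentage of reporter-positive neurons containing pCREB in each mouse, and calculate sample size from a pilot of that measurement. Never borrow the Gq effect size. Because the evidence covers few conditions, try both stains with any new construct.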